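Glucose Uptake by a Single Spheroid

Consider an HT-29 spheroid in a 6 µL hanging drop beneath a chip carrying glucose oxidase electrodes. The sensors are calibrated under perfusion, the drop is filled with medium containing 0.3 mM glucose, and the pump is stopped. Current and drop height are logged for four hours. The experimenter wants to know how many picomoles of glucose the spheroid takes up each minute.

The current arises in two stages: the enzyme oxidizes glucose to make hydrogen peroxide, and the electrode detects that peroxide. Perfusion sweeps away the excess, but a stationary drop can retain it for hours. Current may then stay nearly level while most of the glucose disappears, so dividing by the flow calibration slope understates uptake.

First establish whether this matters, since some devices show little interference. At the intended volume, concentration, and duration, record from an enzyme-free, hydrogel-coated electrode in every drop, and include drops without spheroids. Connect few drops in series, because solutes pass between them. Calibrate before and afterward, as peroxide damages the enzyme. Direct conversion is reasonable if the enzyme-free signal stays comparatively small and empty drops read correctly after allowing for evaporation.

If peroxide contributes substantially, proceed as follows.

1. Record the slow decay fully, which usually takes hours.
2. Measure the clearance constant kP by halting flow on a solution of peroxide alone.
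3. Convert heights to volumes and fit V(t) = V0 − Et. Correct the background-subtracted current I using y = I·V/V0.
4. Describe the amounts of glucose and peroxide by dg/dt = −kg and dp/dt = kE·g − kP·p, with y proportional to p.
5. Fit y = a·exp(−kP·t) + c·exp(−kt). The measured kP identifies the peroxide exponent, leaving k for glucose.
6. Find the tissue constant, kS = k − kE. For thin coatings collecting half their peroxide, the enzyme constant kE ≈ S/(F·V0), with calibration slope S and Faraday's constant F.
7. From the starting concentration C0, calculate C(t) = C0·exp(−kt)·V0/V(t). Uptake equals kS·C(t)·V(t).

Expect similar kP in similar drops, and less peroxide where tissue is present. Complex exponents suggest transport delays and give only rough rates. The model assumes good mixing, linear sensing, first-order uptake, and no peroxide removal by cells. It lacks independent validation, so confirm rates by assaying collected drops.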